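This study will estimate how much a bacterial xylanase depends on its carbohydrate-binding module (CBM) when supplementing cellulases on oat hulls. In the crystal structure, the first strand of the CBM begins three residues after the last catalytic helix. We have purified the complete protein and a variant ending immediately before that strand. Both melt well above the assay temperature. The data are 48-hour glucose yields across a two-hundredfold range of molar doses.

The primary estimate will be the variant's dose divided by the complete protein's dose at equal glucose yield, interpolated at three targets with confidence intervals.

Such ratios can overstate a CBM's benefit when deletion leaves a glycosylated linker that itself hinders biomass hydrolysis. Evidence for that penalty is mixed, so enzymes with such linkers warrant checking against a linker-free truncation. Here, only three residues separate the domains, which the analyst should confirm against the construct map. Our variant is already the bare domain with a sensible margin, and the two-protein comparison will proceed.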